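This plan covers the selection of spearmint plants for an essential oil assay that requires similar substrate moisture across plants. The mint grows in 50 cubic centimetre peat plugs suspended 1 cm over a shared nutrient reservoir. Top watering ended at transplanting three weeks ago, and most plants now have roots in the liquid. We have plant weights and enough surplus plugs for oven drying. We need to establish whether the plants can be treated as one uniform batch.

The water content of suspended peat depends on whether roots give it a capillary connection to the reservoir. Three or more wet roots stuck together can carry enough solution across a 1–2 cm gap to maintain over 70% water by volume. Plugs still unconnected may drop under 30%. Identical handling therefore does not ensure uniformity, and a batch average could describe hardly any plug.

After noting plug height and clearance, we will view the roots where they hang, since withdrawal can stick them together. Each plant will be labelled as not reaching the solution, reaching it with separate roots, or joined by an unbroken wet bundle. Surplus plugs from each group will be dried to constant weight, giving percent water as 100 × grams lost / 50.

We will tabulate group counts, moisture and plant weights. If moisture differs, assay plants will come from one group, with their roots rechecked at harvest.

The guide figures come from limited observations in another crop, so our own measurements will decide whether they hold for mint.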